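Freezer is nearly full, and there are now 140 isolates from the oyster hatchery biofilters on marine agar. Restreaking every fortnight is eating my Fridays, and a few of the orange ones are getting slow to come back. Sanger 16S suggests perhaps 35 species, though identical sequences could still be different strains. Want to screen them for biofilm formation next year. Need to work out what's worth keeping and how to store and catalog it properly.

I'll freeze all 140 and stop restreaking, since identical 16S sequences can hide different biofilm behavior. One set fits in two boxes, with duplicates going in another lab's freezer.

Orange ones go first, this week. I'll check purity, suspend fresh growth in marine broth with 20% glycerol, and store 1 mL per cryovial at −80 °C, as −20 °C is unreliable long term. Plates stay until a frozen scraping regrows, allowing two weeks for slow ones.

Each isolate gets a permanent ID and a spreadsheet row with source, date, medium, colony appearance, 16S result, approximate passage count and box position.

Next year I'll screen from freshly revived stocks, because subculturing can alter biofilm formation. If 140 is too many, I'll start with one per species per biofilter.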